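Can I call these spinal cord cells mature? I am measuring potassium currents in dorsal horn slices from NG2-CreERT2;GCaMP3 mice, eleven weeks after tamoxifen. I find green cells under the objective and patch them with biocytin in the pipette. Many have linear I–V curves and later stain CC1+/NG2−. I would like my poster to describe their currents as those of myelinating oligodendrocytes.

Best answer: They are more likely still differentiating. Native GCaMP3 fluorescence fades with maturation, so picking green cells tends to skip myelinating ones, even months after tamoxifen. Premyelinating cells are already linear and CC1+/NG2−.

Stain your fills for myelin basic protein (MBP), and look in thin confocal sections for processes continuous with MBP+ sheaths. Until you find those, write "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." Evidence for the fading is only qualitative, so check it in spinal cord by seeing whether anti-GFP reveals myelinating cells that were invisible before amplification.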